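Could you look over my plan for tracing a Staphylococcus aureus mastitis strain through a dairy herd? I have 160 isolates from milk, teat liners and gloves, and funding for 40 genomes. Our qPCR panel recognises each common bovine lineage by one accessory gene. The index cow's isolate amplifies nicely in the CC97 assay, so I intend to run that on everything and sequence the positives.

Accessory genes can differ between nearly identical isolates, so your index isolate's result cannot guarantee that its relatives amplify.

Set Ct cutoffs just above your own known positives, checking other lineages at similar DNA input. Keep CC97 positives. Test negatives for the herd's other lineages, commonest first, and drop only clear assignments. Confirm the species of everything left, including borderline results, and reserve genomes for those before choosing positives. Judge matches by genome-wide distance. I don't know how often your marker is lost, so check the reads of any qPCR-negative matches.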